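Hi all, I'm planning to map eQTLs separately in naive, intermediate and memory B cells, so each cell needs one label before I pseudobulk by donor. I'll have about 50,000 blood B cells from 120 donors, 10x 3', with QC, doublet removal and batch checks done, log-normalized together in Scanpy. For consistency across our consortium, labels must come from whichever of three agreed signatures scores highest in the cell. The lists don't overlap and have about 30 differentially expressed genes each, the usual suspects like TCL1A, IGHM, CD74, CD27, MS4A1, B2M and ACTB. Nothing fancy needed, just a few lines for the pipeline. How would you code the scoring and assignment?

A blood B cell in 10x data yields a few thousand UMIs. CD74, B2M and ACTB can contribute dozens each, giving log-normalized values around 3 to 5, while CD27 often reads zero even in memory cells. In a plain 30-gene average, three abundant genes add about 0.4 to their list in every cell. Ten informative genes each shifting by 0.3 move it only 0.1. The winning list could therefore be decided largely by its baseline abundance.

Would Scanpy's score_genes remove that offset? It subtracts controls from matching expression bins, but with 25 bins the top one holds hundreds of genes, most far below CD74 or B2M. A substantial offset can survive. That is harmless when ranking cells on one signature, but matters when comparing signatures within a cell.

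Centering each gene across all cells removes the offset, and dividing by its standard deviation puts sparse and abundant markers on a comparable footing. Fifty thousand cells are ample for estimating both. Scaling within donors would use only about 400 each and erase real differences in composition, and the completed batch checks give no reason to split the data.

Could an eQTL in a signature gene change the labels? It might tip borderline cells, but each standardized gene carries only a thirtieth of its score. The lists are similar in length and don't overlap, so unequal size and double counting are not concerns either.

I would average pooled gene z-scores and take the highest, which keeps the consortium's lists and rule. With sigs as a dictionary mapping each label to its upregulated genes, start with `genes = [g for gs in sigs.values() for g in gs if g in adata.var_names]` and extract the log-normalized values using `X = sc.get.obs_df(adata, keys=genes, use_raw=False)`.

Drop constant genes with `X = X.loc[:, X.std() > 0]`, then standardize with `Z = (X - X.mean()) / X.std()`. Score with `S = pd.DataFrame({k: Z.filter(items=gs).mean(axis=1) for k, gs in sigs.items()})`, and assign with `adata.obs["b_subset"] = S.idxmax(axis=1)`.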